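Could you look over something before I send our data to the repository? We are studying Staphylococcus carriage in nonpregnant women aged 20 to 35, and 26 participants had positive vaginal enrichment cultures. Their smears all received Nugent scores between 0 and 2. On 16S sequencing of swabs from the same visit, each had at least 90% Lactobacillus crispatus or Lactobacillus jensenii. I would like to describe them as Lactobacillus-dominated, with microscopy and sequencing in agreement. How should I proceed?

Go ahead with that description. A low score needs a different interpretation when Staphylococcus or Enterococcus dominates the sequencing profile, because those communities commonly score 0–3 despite having few Lactobacillus reads. Your profiles are at least 90% Lactobacillus, so the low scores have their usual explanation. Enrichment culture can recover a small number of staphylococci and says little about their share of the community.

First, prepare one row per participant containing her culture result, dominant species, Lactobacillus read fraction and observed score. Next, state your category boundaries and whether the microscopist knew the other results. Then report that abundant lactobacilli predict a score of 0–3 and that the slides fell within that range. Cite the sequencing as your evidence for dominance and the smears as consistent with it.

Keep carriage as its own variable, and avoid relabelling the group as healthy, since neither measurement establishes that. Nothing you describe calls for repeat sequencing or a second reading of the slides, so you can submit once the table is ready.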